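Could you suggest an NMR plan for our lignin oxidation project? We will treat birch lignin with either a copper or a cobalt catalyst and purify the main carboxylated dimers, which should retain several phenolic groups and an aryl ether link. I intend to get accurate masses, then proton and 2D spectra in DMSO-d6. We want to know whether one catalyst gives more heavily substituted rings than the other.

A proton spectrum of a polyphenolic acid in DMSO-d6 gives only a minimum number of carbon-bound hydrogens. Salvianolic acid O, also an aryl ether, comes up short by one aromatic and one oxymethine proton, and both appear as broad singlets once D2O is added. Your dimers may or may not do this, but if one did, you could credit a catalyst with a substitution it never made.

For each dimer, take the hydrogens in the MS formula and subtract those in OH and COOH groups. Compare the remainder with the summed C–H integrals, and look for any splitting that lacks a partner.

Where the numbers agree, go straight to assignment. Where the spectrum is short, put a few microlitres of D2O into that same tube and rerun it with unchanged settings. Overlay the traces and include every new C–H peak in the total, however broad. Then join the units by HMBC and place the ether by NOESY, using any recovered protons too.

Base the copper and cobalt comparison on the dimers whose hydrogens are all accounted for.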